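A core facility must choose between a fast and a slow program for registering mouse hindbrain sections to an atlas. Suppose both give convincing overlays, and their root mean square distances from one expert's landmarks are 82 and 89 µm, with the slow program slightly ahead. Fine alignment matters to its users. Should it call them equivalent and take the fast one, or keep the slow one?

Let p and m be the displacements of a program's point and the expert's mark from the truth. The combined target registration error then satisfies

TRE² = mean|p|² + mean|m|² − 2 mean(p·m).

Purely for illustration, set the last term to zero. An expert error of 80 µm leaves program errors of 18 and 39 µm, whereas 20 µm leaves about 80 and 87 µm. The same scores thus fit either a twofold difference or a slight one.

Expert error can be several times algorithm error in accurately registered, simulated hindbrain, and may dominate real sections too. Repeated marks cannot settle this, because their differences omit consistent bias.

Finding p and m requires known positions. Reslice and realistically distort the atlas, recording each transform. Have the expert place 20 scattered landmarks blind, run both programs, and report expert, program and combined errors. The program errors will probably be optimistic.

Withhold the claim of equivalence for now. If simulated expert error approaches the real scores, compare the programs using sharper landmarks or fiducials before switching.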